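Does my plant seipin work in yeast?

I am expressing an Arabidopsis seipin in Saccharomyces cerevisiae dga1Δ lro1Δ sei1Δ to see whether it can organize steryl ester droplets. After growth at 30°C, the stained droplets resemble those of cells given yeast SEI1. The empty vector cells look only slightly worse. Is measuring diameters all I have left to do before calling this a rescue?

You first need an empty vector control with an obvious defect. Yeast storing only steryl esters have sparse, small droplets at 30°C, so working and inactive seipins look much alike. Grow all three strains for 24 hours at 37°C, which increases steryl ester and droplet number. Cells without seipin should then show both tiny and supersized droplets. Once they do, and the SEI1 control has gained droplets, ask whether your construct restores the normal size distribution. Your plant protein's heat tolerance is uncertain, so check its abundance and cell viability too.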